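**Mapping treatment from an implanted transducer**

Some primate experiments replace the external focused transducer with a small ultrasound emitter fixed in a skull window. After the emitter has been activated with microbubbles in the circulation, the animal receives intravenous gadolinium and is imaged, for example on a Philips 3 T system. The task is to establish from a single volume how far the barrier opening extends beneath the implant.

Acquire a T1-weighted 3D variable-flip-angle turbo spin echo, sold as VISTA by Philips and SPACE by Siemens. Start from the T1 preset, aim for TR 700 ms and TE around 6.4 ms, and contour the enhancement. The echo train attenuates flowing blood while preserving signal from gadolinium lodged in tissue. MPRAGE's strong anatomical contrast can obscure subtle openings, and spoiled gradient echo, though more uniform, retains bright vessels that enlarge contours. Experience is not consistent across sites, so confirm vessel suppression and compare against gradient echo on your own instrument.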